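Bacteria carrying a crippled sensor kinase can control a light-producing reporter just as normal cells do. I read that the enzyme's leftover activity is enough for the whole response, so important residues get labelled unimportant until someone measures the purified protein. My takeaway is that full output needn't mean full capacity.

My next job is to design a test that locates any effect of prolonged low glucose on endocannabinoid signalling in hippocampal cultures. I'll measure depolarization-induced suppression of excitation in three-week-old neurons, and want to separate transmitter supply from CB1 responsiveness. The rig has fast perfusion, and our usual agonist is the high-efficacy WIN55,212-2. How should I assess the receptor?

Reaching for the strongest activator would give me another output that leftovers can sustain. CB1 is my kinase and the WIN response my reporter, probably because WIN needs few receptors. I'd risk mistaking receptor damage for poor supply.

My stricter assay will be a different ligand, with no purification needed. WIN's curve can remain the same, down to its EC50, through a CB1 deficit that nearly erases the natural response. Other groups' results are mixed, so I'll check in our sister cultures. I'll apply 0.1–10 µM 2-AG, which bypasses synthesis, and 0.01–1 µM THC, a partial agonist, stimulating at 0.1 Hz with WIN for comparison. Weaker 2-AG and THC responses would implicate CB1. Reduced suppression with all three normal would point to supply.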